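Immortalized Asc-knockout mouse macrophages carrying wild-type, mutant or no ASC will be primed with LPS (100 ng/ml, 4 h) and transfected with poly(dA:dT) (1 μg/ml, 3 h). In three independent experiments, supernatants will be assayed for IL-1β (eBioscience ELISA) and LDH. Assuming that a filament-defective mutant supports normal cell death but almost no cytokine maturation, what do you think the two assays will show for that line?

The obvious prediction is that the mutant will release about as much LDH as the wild-type ASC line but far less IL-1β. Poly(dA:dT) activates AIM2, which needs ASC to engage caspase-1, so cells without ASC should stay near background in both assays.

The possible complication is that LPS-primed cells contain plenty of pro-IL-1β, which the mutant will spill as it lyses. If the ELISA read precursor and mature cytokine equally well, the mutant could appear to process IL-1β normally. That would require nearly equivalent recognition, however. Standard mouse IL-1β sandwich ELISAs, including this type of kit, are built and calibrated around the mature protein and generally detect the precursor much less efficiently. The wild-type comparison also involves the same priming and similar lysis, so it releases precursor too, along with the mature cytokine that gives the strong signal. Cross-reactivity could therefore lift the mutant somewhat above background, but is unlikely to close the gap left by an almost complete loss of maturation.

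The straightforward prediction should hold. Across the three experiments, expect LDH release close to wild-type levels and an IL-1β signal that is strongly reduced, lying much nearer the no-ASC control. A small residual signal would not by itself indicate processing. Together, the assays should show that this mutant supports cell death while failing to support efficient cytokine maturation.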